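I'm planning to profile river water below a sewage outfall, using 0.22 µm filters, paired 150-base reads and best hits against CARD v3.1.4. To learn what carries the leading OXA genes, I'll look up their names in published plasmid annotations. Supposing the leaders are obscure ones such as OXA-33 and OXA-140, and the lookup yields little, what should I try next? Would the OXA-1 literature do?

Best answer: Your lookup assumes that a name won by a short read belongs to a distinct gene. That breaks down whenever a reference collection files pieces of one sequence under names of their own. A read cannot choose between identical stretches, so the name it gets may reflect nothing more than tie-breaking.

The two you mention are just such pieces. In v3.1.4, OXA-140 (705 bp) and OXA-33 (768 bp) match OXA-4 (831 bp) exactly over their lengths. Plentiful hits to both point to one gene, probably OXA-4, even if that name hardly features in your table. You would be chasing two histories for one gene, and switching to OXA-1 would attach a different allele's history to it.

Start by aligning your leading references with the rest of the family, and fold the contained entries into the full-length allele. Repeat the read search with ties retained, to see how much is ambiguous. Next, assemble each sample, predict genes and compare them with full-length references, reading the runner-up hits too, since a partial entry can also show 100% identity. Map the reads back and check the positions that separate OXA-4 from its relatives.

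For the carrier, inspect the flanking genes on your own contig. Similar coverage of gene and contig supports that context, whereas higher coverage of the gene means you should look for additional ones.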